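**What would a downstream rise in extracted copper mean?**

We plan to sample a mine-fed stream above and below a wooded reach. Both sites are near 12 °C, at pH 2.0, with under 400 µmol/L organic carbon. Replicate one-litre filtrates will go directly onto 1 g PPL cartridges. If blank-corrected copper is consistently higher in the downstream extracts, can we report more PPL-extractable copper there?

**Best answer**

You will be judging two waters by what a sorbent catches. That can distort a comparison when some of the target has a property that lets it slip past. In ordinary rivers at pH 8, the property is the charge on organic ligands. Bringing such water to pH 2 protonates them, roughly quadrupling retained carbon and doubling copper yield, even though some complexes dissociate.

For direct loading to incur that penalty, however, the ligands must be more ionised than they would be at pH 2. Both your sites are already at that pH, so there is no extra charge to remove.

Load the filtrates as planned. A consistent difference would support your conclusion, which you can state as more copper extractable by PPL at pH 2 below the wooded reach.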